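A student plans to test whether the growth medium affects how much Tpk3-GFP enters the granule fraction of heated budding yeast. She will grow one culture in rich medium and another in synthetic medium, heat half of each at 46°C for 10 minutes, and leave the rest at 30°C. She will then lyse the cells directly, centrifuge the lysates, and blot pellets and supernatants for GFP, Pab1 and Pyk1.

**1. When does an unfixed lysate give a misleading picture of Tpk3?**

It does so under mild heat. After 30 minutes at 37°C, Tpk3-GFP shows foci in fixed cells but no enrichment in native pellets, even though Pab1 is enriched. That situation calls for crosslinking before lysis and for imaging live cells.

**2. Does this student need to crosslink?**

She does not. Her treatment is 10 minutes at 46°C, and native fractionation detects Tpk3 enrichment after that treatment. Formaldehyde is unnecessary here, and it could add artefacts to her comparison.

**3. How should she obtain her answer?**

She should clear each native lysate at 2,000 × g and then pellet at 10,000 × g, each for 10 minutes at 4°C. After blotting both fractions, she should confirm that the cytosolic enzyme Pyk1 stays soluble. For each medium, she divides the Tpk3 pellet-to-supernatant ratio of heated cells by that of unheated cells. She should compare those two enrichments and keep her native protocol as planned.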